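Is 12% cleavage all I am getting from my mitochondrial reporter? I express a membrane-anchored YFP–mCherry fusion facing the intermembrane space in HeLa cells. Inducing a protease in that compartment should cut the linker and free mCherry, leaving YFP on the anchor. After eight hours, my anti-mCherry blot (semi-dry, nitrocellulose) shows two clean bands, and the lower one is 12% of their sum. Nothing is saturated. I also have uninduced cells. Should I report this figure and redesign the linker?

Hold off on the redesign, because you may already be cutting most of your reporter. Dividing product by total, P/(P + U), assumes equal signal per molecule. Anti-mCherry blots can miss so much free mCherry that the estimate falls around five- to ninefold below one based on the other fragment. An under-detected band can still be clean and unsaturated.

1. **Probe the other side of the cut.** Run the same lysates with anti-GFP to detect YFP, and compute the fraction for each antibody. This is the most useful first move, since a mismatch reveals bias. A match is less convincing when the fragments have similar sizes and might both be lost.

2. **Follow the precursor.** Load induced and uninduced samples equally and calculate f = 1 − U(induced)/U(uninduced), provided reporter expression is comparable and the control is uncut. This compares a protein with itself, but it is noisy at low cleavage and includes nonspecific degradation. Be suspicious if far more signal disappears from the upper band than appears below.

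3. **Calibrate if you can.** Put equal amounts of fully cleaved and uncleaved reporter on the same membrane as your samples. Calculate k = P(fully cleaved)/U(uncleaved), then f = P/(P + kU). A hypothetical k of 0.1 would turn your 12% into 58%. With k near 1, your original ratio stands.

4. **Confirm without blotting.** Permeabilize the cells, including the outer mitochondrial membrane, and image how much mCherry escapes. The cleaved product should leave while the anchored precursor stays. Use uninduced cells as the baseline.

The evidence comes from one laboratory and one antibody pair, and the suggested cause, poor transfer, is untested. Don't borrow anyone else's k.

If this blot is all you can get, say that free mCherry was 12% of the signal and that true cleavage could be far greater. Identically blotted samples can still show broad trends, but constructs may not rank correctly.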